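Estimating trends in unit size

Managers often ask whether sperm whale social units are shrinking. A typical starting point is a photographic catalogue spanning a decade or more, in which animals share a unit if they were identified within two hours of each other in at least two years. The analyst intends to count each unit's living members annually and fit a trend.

Verify membership before counting. Permanent links can disguise two dwindling, merging units as one large one, connected too widely for any single bridge to stand out. For every well-sampled year, score pairs as twice their days clustered together over their summed days sighted, then compute eigenvector modularity. Scores beyond roughly 0.3 suggest subsets, whose shared days should be followed across years. A lasting climb towards constant company means counting the original units separately and reporting the merger date. Irregular company means one subdivided unit. Because no established boundary separates these patterns, fit trends both ways.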